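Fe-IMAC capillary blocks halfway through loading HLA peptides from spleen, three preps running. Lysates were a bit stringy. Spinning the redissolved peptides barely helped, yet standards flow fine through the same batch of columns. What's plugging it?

My best bet is genomic DNA carried over from the lysate. Spleen is packed with nuclei, stringiness points to released DNA, and nucleic acid binds Fe-IMAC avidly through its phosphates. Being soluble, it would survive your spin and accumulate at the head of the bed.

Treat the next lysate with Benzonase, about 100 to 250 U/mL with 2 mM MgCl2, for 30 to 60 minutes at 4 °C until it pipettes freely. Leave out EDTA, which sequesters the magnesium. Use mild detergent and gentle homogenisation to keep nuclei intact, then clear at 20,000 g or more for 45 minutes. Preclear over blank beads and include a 1 M NaCl wash after capture, since digested fragments can still compete with phosphopeptides.

The other candidates are lipid and leftover protein, including heavy chain and antibody. Avoid the floating fat layer. A prerinsed 10 kDa filter and C18 elution with only about 30% acetonitrile remove protein but cost peptides. A hydrophilic interaction (HILIC) tip can replace both and may lose less, so compare on a split sample.

To distinguish the causes, check a microlitre of redissolved sample on a NanoDrop. A strong 260 nm peak supports nucleic acid, while bands on a silver-stained gel indicate protein.

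For peptides already prepared, dry them and digest with 5 U Benzonase in 100 µL of 20 mM Tris, pH 8, with 2 mM MgCl2 for an hour at 37 °C. Then repeat the cleanup, watching for histones, which late digestion can leave behind. If they still block the capillary, enrich with loose Fe-NTA beads in a tube. Save any unloaded sample and flow-through for that.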